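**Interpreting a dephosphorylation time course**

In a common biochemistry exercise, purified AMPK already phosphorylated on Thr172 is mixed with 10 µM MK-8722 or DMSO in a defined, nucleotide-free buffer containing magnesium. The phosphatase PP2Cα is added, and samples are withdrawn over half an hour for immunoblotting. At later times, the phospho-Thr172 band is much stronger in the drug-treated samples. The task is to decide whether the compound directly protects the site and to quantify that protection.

Each band records the phosphate remaining on AMPK when the reaction was stopped. The phosphatase removes it over time, and without ATP none can be replaced. A stronger band therefore means slower removal.

In living cells, extra phospho-Thr172 at 10 µM MK-8722 would be ambiguous. That much drug can compromise respiration and elevate AMP, so a lower dose would be needed to isolate direct effects. This reaction, however, consists of purified proteins in buffer. It has no mitochondria to inhibit and no nucleotide pool from which AMP could form. The concentration can stay as it is, and the ordinary kinetic analysis applies.

1. Confirm that the reactions contained equal amounts of AMPK, phosphatase and DMSO and were held at the same temperature.
2. Quantify phospho-Thr172 and total AMPK α from unsaturated images, and take their ratio for each sample.
3. Divide every ratio by the time-zero ratio for that reaction to obtain the fraction remaining, F.
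4. Fit F = exp(−kt), where t is time and k is the dephosphorylation rate constant. If a single exponential fits poorly, compare initial rates instead.
5. Calculate the half-life as ln(2)/k, and express protection as k for vehicle divided by k for drug. A value above one indicates slower dephosphorylation.
6. Repeat with independently assembled reactions, and report the estimate with its uncertainty.

The usual controls for a phosphatase assay complete the exercise. A tube without phosphatase should retain its signal throughout. A reaction with an unrelated phosphatase substrate shows whether the compound inhibits PP2Cα itself. If that substrate is dephosphorylated normally, the slower loss from AMPK can be attributed to the compound acting on the kinase.

Report the outcome as direct protection of Thr172 at the stated concentration. Name the AMPK subunit isoforms and any affinity tags, since drug sensitivity can vary considerably among enzyme preparations.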